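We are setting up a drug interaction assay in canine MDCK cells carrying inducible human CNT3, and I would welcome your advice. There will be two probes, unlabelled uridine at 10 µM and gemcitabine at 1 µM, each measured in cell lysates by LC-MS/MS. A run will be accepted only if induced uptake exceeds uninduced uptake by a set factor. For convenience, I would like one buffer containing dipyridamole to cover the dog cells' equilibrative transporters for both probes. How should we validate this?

Select the inhibitor separately for each probe, even if that means two buffers. With uridine, dipyridamole can produce the greatest absolute difference and yet the poorest ratio, because the control climbs severalfold. Your detector sees cellular uridine too, and retention of that pool is the suspected cause. Gemcitabine has no native pool and can benefit from fuller blockade.

For each probe, run induced and uninduced triplicates in three buffers: inhibitor-free, 50 nM nitrobenzylthioinosine (NBMPR), and 5 µM dipyridamole. Give every buffer its own probe-free dishes. Try 10 minutes for uridine and 5 for gemcitabine, then wash four times ice-cold, lyse in methanol and normalise to protein.

Keep whichever buffer gives each probe its best induced/uninduced ratio. I would expect NBMPR for uridine and dipyridamole for gemcitabine, but that expectation rests on one human cell system. Look for inhibitor-dependent increases in the probe-free dishes as a sign of retention, and avoid subtracting those values, which makes ratios erratic.

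Derive acceptance limits from your own good runs. To quantify drug effects, use (induced rate − uninduced rate)/probe concentration while uptake is linear.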